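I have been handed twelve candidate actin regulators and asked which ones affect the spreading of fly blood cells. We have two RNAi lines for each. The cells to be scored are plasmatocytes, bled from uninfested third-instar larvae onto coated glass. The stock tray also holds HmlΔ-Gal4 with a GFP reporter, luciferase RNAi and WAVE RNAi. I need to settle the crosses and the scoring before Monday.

The usual approach is to drive RNAi with HmlΔ-Gal4 and use WAVE as the positive control, and its flaw is that neither choice carries over to lamellocytes. HmlΔ-Gal4 is off in those wasp-induced cells, and they look normal even when WAVE is depleted. For them I would use Tep4-Gal4, which is active in both progenitors and lamellocytes, with frl, Rac2 or Cdc42 RNAi as the control.

But I am scoring plasmatocytes from larvae that have never met a wasp. HmlΔ-Gal4 is active in these cells, and they need WAVE to build their lamellipodia. The stocks on the tray suit the job, so I will go ahead as usual.

1. I will cross the driver to both lines for each gene, and to luciferase and WAVE RNAi, rearing everything together at 25°C.
2. I will bleed third-instar larvae and let the cells spread for one hour on glass coated with 0.5 mg/ml concanavalin A.
3. After fixing and staining with phalloidin, I will image GFP-positive plasmatocytes with the same settings throughout.
4. For each isolated cell, I will measure area and calculate circularity as 4π × area / perimeter². I will note ruffles separately, since an outline can miss them.
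5. I will look at the controls first. WAVE knockdown should give spiky cells, while luciferase cells should spread into smooth discs. If they look alike, I need to troubleshoot before reading any candidate.
6. I will compare each candidate with luciferase across independent crosses and call a hit when both lines agree.
7. Before trusting a negative, I will stain for the target protein. Where there is no antibody, I will record the knockdown as unverified.

Any claim about immunity would need its own functional assay. For this question about shape, I have nothing to order and can start collecting virgins today.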